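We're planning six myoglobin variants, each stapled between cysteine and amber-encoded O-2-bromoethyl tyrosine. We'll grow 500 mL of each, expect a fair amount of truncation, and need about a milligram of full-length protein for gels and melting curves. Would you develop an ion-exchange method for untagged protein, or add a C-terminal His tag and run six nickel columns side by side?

**Best answer:** Whenever a protein carries a reactive side chain through its isolation, ask whether the method could influence what that side chain joins. If it does, you can end up rejecting a design for something the preparation did. In myoglobin this happens with chloroacetamido-, acrylamido- and vinylsulfonamido-phenylalanine, where the His tag and nickel route gives unexplained dimers and oligomers even at good sites.

The identity of the electrophile matters, though. O-2-bromoethyl tyrosine is less reactive than those three, and stapling with it has worked in His-tagged protein. Their behaviour gives you no reason to give up an established route for yours.

Use the C-terminal tag and the nickel columns. The truncated chains will lack the tag and wash through, and you can take all six variants on to gels and melting curves as usual.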